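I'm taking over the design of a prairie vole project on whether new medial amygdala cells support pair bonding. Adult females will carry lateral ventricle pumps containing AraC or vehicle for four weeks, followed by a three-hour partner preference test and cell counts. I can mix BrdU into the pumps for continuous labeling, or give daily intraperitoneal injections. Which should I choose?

Continuous supply sounds attractive, but it tells me when a drug is present and nothing about where. With losses all along the path, a steady source can bathe its neighbors and barely touch anything farther out.

My progenitors may well be farther out. If so, pump labeling would undercount them, and an intact partner preference would tempt me to call them irrelevant when AraC had never arrived.

There is modest evidence for this in rats, where both drugs, given ventricularly, work mainly on periventricular cells and seem to leave the medial amygdala untouched. They probably get cleared too soon. Whether voles are the same is something I have to measure.

I'll choose injections for both groups, so that blood carries the label to the amygdala, and establish a dose that voles tolerate. Since AraC still has to come from the ventricle, I'll first compare it with vehicle in a few animals, counting a periventricular nucleus too. I want reductions in both places before testing bonds. If the amygdala alone is spared, I'll look into local infusion and repeat that check.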